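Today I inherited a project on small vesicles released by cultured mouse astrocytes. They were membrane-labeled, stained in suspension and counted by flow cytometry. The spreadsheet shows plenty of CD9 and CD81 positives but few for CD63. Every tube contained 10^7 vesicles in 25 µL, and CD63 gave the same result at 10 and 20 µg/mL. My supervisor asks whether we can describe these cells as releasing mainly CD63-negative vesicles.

I can't say that yet. Both doses were tried in one small volume, where CD63 can level off at something like a quarter of the percentage a 100 µL reaction would reveal. Good CD9 and CD81 staining offers no reassurance, because those markers can be indifferent to volume. The evidence comes from melanoma vesicles, so I have to test our mouse material and clones directly.

From one preparation, I'll stain 2.5 × 10^6, 5 × 10^6 and 10^7 vesicles in both 25 and 100 µL, spanning 2.5–20 µg/mL for each antibody. Incubation will be 45 minutes at room temperature, mixed and dark, followed by a 300 kDa filter wash. Every concentration needs its own isotype gate, since background can climb with dose.

I'll compare percentages, because intensity may hide the difference. A rise with volume or with lower input means we were missing positives. I'll take our figure from where volume, input and dose stop mattering. If it is still climbing at the edge of my grid, I'll call it a lower bound.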